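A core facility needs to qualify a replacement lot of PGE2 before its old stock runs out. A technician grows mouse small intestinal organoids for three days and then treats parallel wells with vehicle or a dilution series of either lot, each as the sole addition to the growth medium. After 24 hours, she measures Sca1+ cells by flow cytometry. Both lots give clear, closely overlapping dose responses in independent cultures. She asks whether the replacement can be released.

Culture age deserves attention whenever this assay is used to test an enhancer. Newly plated organoids activate YAP for approximately three days, and a compound that depends on that activity may potentiate PGE2 on Day 1 yet do nothing on Day 3. Because PGE2 itself remains effective, its control wells give no warning of the miss.

In this example, however, PGE2 is the only agent under test. No second compound is relying on leftover YAP activity, and the somewhat weaker response of older cultures affects both lots equally. An ordinary potency comparison is appropriate.

Gate on live single cells, and subtract the matched vehicle percentage from each treated value. Fit a concentration–response curve for each lot within each culture, checking that slopes and plateaus agree. Calculate relative potency as the EC50 of the old lot divided by the EC50 of the new lot, and average the ratios on a logarithmic scale. If the confidence interval lies within the facility's preset acceptance limits, release the lot. The existing schedule answers the question, and no earlier treatment is needed.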